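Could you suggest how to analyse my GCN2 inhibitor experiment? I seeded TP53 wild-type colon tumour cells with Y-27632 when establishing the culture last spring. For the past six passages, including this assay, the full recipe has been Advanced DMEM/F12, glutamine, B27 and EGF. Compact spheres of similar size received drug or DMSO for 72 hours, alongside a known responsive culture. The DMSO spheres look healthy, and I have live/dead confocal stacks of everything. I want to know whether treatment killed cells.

Compare drug directly with DMSO, scoring cores and rims separately. Calculate dead-cell fluorescence as integrated density − (object area × mean background), and confirm any core increase with cleaved caspase-3.

Y-27632 can mask this killing when it remains in the dosing medium, which would call for arms with and without it. Yours was gone six passages ago, so your existing design answers the question. Rich medium is suitable for compact spheres. Outcomes vary between labs, so check that your responsive culture shows killing before you interpret a negative.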